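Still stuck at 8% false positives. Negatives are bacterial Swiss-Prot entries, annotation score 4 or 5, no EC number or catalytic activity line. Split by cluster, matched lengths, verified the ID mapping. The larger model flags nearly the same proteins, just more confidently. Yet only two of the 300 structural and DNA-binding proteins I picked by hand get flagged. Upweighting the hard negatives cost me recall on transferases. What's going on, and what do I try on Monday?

My best bet is that many of those false positives are real enzymes. A missing EC number doesn't establish that a protein is noncatalytic, and the annotation score measures how much is recorded. That would explain why the larger model agrees, why your handpicked negatives pass, and why upweighting hurt: you were probably teaching it that some transferases aren't enzymes.

On Monday, pull current names, GO terms, keywords, cautions and Pfam domains for all negatives. Without looking at scores, grade them by rule as enzyme (explicit annotation, such as a GO term descending from catalytic activity, GO:0003824), likely enzyme (a family or name like "putative methyltransferase"), nonenzyme (a known noncatalytic role and no catalytic evidence) or uncertain. Screen for inhibitors, pseudoenzymes and noncatalytic subunits before trusting names. Check the rules by reading 25 per grade, chosen at random across clusters, then compare the fraction flagged in each held-out grade.

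If flags concentrate in the two enzyme grades, exclude those grades from the training negatives regardless of model score. Then retrain without the upweighting and check that transferase recall recovers.

If the flagged proteins really are nonenzymes, look for inactive enzyme homologs and noncatalytic subunits of enzyme complexes. Check catalytic residues for the former and use confirmed cases as hard negatives. For the latter, check whether similar subunits among your positives inherited their complex's EC number.

Report the overall rate beside the rate on supported nonenzymes, with and without the uncertain group. Keep your 300 as a control, but don't report their 0.7% as the true rate, since they are probably easier than typical negatives.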